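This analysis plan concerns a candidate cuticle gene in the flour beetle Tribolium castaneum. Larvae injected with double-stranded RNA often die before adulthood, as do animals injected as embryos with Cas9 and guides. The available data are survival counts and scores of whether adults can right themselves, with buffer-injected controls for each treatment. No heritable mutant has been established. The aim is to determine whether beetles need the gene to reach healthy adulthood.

We will base any claim of requirement on germline nulls or convincing rescue. Death and weakness have so many causes that separate side effects of the two treatments could match, and buffer controls cannot detect this.

The primary analysis will use trans-heterozygotes for two independent, sequenced frameshifting deletions, reared at the treatment temperature. We will sift the flour for immobile adults, compare genotype counts with Mendelian expectations and control crosses, and score righting. A shared defect will support a requirement.

If nulls are normal, each reagent and its control will be given to null and wild-type animals. Within each background, we will calculate the odds ratio for survival under treatment versus control, then compare those ratios with a confidence interval. Protection of nulls will be read as consistent with genetic compensation, and persistent harm as an artifact of that reagent. A wide interval will be called inconclusive.

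How often such agreement misleads in beetles is unknown. Interim reports will call the requirement unconfirmed, and normal nulls will not exclude subtle or conditional defects.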